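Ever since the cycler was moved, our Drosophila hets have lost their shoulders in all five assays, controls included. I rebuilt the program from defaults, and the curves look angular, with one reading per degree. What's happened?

The default program is almost certainly sampling the melt too coarsely. Heteroduplex shoulders often span only a degree or two, so one reading per degree skips over them and gives angular curves. Five assays failing together, controls included, fits that well.

If you have a run file from before the move, open it and reuse its protocol, since most instruments store the settings with the data. Otherwise, rebuild it like this:

- Choose the high resolution melt option, with readings every 0.1 to 0.2 °C and holds of about 2 to 10 seconds. For continuous acquisition, aim for 10 to 25 readings per degree.
- Before the melt, heat to 95 °C for 30 to 60 seconds, then cool quickly to 40 °C for a minute. This forms the heteroduplexes, and defaults may omit it.
- Melt from about 65 to 95 °C, starting lower if needed to leave several degrees of baseline before your earliest transition.
- Check the dye channel, reaction volume, annealing temperature and cycle number, which may also have reverted.

The quickest test is to melt a recent plate again with these settings, provided it has stayed sealed and been kept cold and dark. Include known hets and both homozygotes, and reset the normalisation windows on either side of the transition. If the shoulders return, you can rescue your other stored plates the same way. Reanalysing the coarse files cannot recover the missing readings, so treat all homozygous calls since the move as unconfirmed, especially any used to set up crosses.

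If the curves become smooth but the shoulders stay missing, check for heavy software smoothing and confirm that the master mix has not changed. If they are noisy or vary with plate position, run the manufacturer's optical and melt calibrations, as the move may have disturbed something. Should that fail, melt the same plate on another instrument. Good shoulders there mean yours needs a service.

Once it works, save the program as a template and keep a copy off the instrument.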